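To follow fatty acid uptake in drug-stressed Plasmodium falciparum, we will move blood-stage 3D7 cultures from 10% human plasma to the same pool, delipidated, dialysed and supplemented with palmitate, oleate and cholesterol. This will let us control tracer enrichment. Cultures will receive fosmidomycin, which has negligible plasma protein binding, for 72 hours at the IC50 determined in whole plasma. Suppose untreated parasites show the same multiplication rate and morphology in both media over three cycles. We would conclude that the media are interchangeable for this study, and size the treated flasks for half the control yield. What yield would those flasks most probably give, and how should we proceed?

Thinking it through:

Equal growth over three cycles shows that the supplemented medium supports parasites whose own biosynthesis is intact. It also makes a serious shortage of fatty acids or dialysable nutrients unlikely. Negligible protein binding means that free fosmidomycin should be similar in both media. What remains is whether the drug makes parasites depend on something that untreated cultures can do without.

Fosmidomycin blocks isoprenoid precursor synthesis, depriving parasites of material for protein prenylation, ubiquinone and dolichols. Parasites can use external prenyl alcohols, and geranylgeraniol can partly relieve this inhibition. Delipidation should remove plasma isoprenoids along with the other lipids. Palmitate and oleate cannot replace them, and cholesterol cannot be converted back into prenyl chains.

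Could trace plasma lipids supply enough to matter? At 2% haematocrit and 1% parasitaemia, there are about two million parasites per millilitre. Allowing an illustrative one to ten million prenyl groups each gives a demand of only 3 to 30 nM per cycle. Even submicromolar material in plasma, diluted tenfold, could cover part of that. The usable concentration and uptake efficiency are uncertain, so this establishes plausibility only. Still, at the IC50, synthesis is already limiting and a small supplement can affect growth. If its removal halved the IC50, a Hill slope of two would reduce yield from 50% to 20%. Untreated parasites, making their own isoprenoids, would reveal none of this.

The treated flasks will therefore most probably give less than half the control yield, possibly much less. Confidence is moderate for the direction and low for any exact fraction. The media should not yet be considered interchangeable under drug. Run one parallel 72 hour fosmidomycin titration in both, then choose the dose and size the flasks from the curve in the delipidated labelling medium.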